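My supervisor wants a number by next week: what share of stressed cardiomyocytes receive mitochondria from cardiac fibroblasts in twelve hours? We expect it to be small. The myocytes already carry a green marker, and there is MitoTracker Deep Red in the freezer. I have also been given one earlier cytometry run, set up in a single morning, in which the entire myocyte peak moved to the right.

A rare event ought to give me a small tail. A whole peak moving makes me suspect free dye, which reaches everyone. Fibroblasts stained that morning would still have been leaking, however carefully they were rinsed, so I can't use that run.

What I mainly need is an extra day. After staining, I'll wash once with PBS and five times with medium, then return the flask to the incubator for 24 hours with fresh, dye-free medium. Whatever seeps out gets thrown away at harvest, and two pellet washes will remove the remnants before I mix at 1:1.

Is a day sufficient? The support is thin and comes from imaging, and our cytometer may see fainter staining. I'll compare rests of 1, 6, 16 and 24 hours, keeping donors in 0.4 µm inserts above myocytes for twelve hours. After subtracting the unstained-donor percentage, I want almost no positives, an unmoved median, and donors that are still bright.

I'll then fix the interval and keep that control. My number stays provisional until imaging and a genetic mitochondrial tag show that organelles really move.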